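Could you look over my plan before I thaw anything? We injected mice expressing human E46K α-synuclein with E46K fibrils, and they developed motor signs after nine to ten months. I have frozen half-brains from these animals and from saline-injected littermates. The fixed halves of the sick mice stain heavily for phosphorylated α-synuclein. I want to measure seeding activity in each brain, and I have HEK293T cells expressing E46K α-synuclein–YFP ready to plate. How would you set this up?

Change the reporter first. Use full-length α-synuclein–YFP carrying both E46K and A53T, because your E46K-only cells can stay at background even with inclusion-rich brain. HEK293T cells divide about daily, so aggregates that build up slowly in neurons may be diluted faster than they grow. E46K is thought to let the reporter adopt the seed's fold, while A53T speeds aggregation. A53T alone is unlikely to work.

The evidence is limited and the explanation is untested, so begin with a pilot.

1. Apply extracts from stain-positive and saline-injected brains to the double mutant and your current line. Recombinant fibrils cannot replace brain here, because passage through a mouse can change which reporters respond.
2. After about four days, divide total aggregate fluorescence by cell count.
3. Compare each line with its own saline-brain background, since baselines differ severalfold. Keep the line with the clearest separation, and expect scatter.
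4. Check negative brains against staining and a blot for insoluble total α-synuclein.
5. For positives, estimate leftover inoculum as injected mass × fraction of brain per well ÷ well volume. This should fall well below the detection limit from a fibril titration.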